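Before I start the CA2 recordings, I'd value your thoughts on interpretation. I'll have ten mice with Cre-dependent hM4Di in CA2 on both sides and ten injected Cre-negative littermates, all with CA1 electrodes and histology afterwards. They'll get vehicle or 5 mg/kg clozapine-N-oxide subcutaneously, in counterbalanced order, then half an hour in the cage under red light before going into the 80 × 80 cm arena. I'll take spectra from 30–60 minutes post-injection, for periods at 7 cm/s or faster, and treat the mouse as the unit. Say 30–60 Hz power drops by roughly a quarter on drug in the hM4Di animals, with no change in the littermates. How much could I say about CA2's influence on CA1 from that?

The first alternative I'd consider is movement. Gamma power varies with running speed, and your 7 cm/s threshold removes immobility without making the remaining speeds identical. If CA2 inhibition made the mice run more slowly, power could fall indirectly. However, the speed dependence of 30–60 Hz power is fairly shallow during ordinary exploration, so losing a quarter would probably take a large, obvious change in behaviour. Spending less time running would mostly just give you fewer samples. I think this is unlikely to explain the result, and you can confirm that by comparing power within matched speed bins from the tracking you already have.

The second is clozapine formed from 5 mg/kg CNO, which could affect arousal or rhythms independently of hM4Di. Your Cre-negative littermates get the same vector and dose, so an effect big enough to matter should appear in them too. With no change there, and the drug effect differing between genotypes when tested directly, that explanation doesn't hold up.

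The third is expression outside CA2. Substantial labelling in CA3 or CA1 would weaken the attribution, but a few stray cells are unlikely to produce a change this large. Cre dependence should limit the spread, and your histology will show it.

You could therefore reasonably conclude that chemogenetic inhibition of CA2 reduces CA1 low gamma power during running by about a quarter, and so that CA2 activity contributes causally to maintaining that rhythm at its normal strength. The result wouldn't tell you whether the influence travels directly to CA1 or through CA3 or other circuits. Nor would it mean that CA2 generates exactly a quarter of the gamma, since hM4Di inhibition is partial and network contributions don't simply add.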